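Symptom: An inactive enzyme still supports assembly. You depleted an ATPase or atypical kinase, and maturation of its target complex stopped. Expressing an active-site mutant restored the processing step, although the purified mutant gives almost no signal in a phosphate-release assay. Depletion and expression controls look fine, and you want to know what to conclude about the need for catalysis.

Test whether the mutant splits ATP once while on the complex. An enzyme that retains its products releases almost no phosphate, yet can rescue a step needing one cleavage per particle. Repeating the phosphate assay would miss this again.

Incubate mutant and stalled precursor particles with alpha-labelled ATP, denature to free bound nucleotide, and separate ADP from ATP. Subtract a particles-only control. Roughly one ADP per bound enzyme indicates a single turnover. Until you know, report that repeated turnover appears unnecessary, leaving ATP binding and a single cleavage open.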